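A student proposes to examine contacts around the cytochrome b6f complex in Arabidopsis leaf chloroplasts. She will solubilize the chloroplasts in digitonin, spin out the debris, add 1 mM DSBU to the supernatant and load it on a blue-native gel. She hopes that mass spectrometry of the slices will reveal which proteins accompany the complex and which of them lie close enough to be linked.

A gel profile contains only the protein that was brought into solution, and whether DSBU reduces that amount depends on when it is added.

**1. When does DSBU make digitonin a poor choice?**

It does so when the chloroplasts are cross-linked ahead of extraction, in which case the signal dwindles with increasing dose. Someone seeking large assemblies from such material should use about 1 mM DSBU followed by 1% SDS, and should state masses as apparent.

**2. Does the student's design meet that condition?**

It does not. Her DSBU goes into the supernatant, where the complexes are already dissolved. Cross-linking at this stage does not cause the signal loss, so she can expect her normal digitonin yield.

**3. Should she change to SDS as a precaution?**

No, because her complexes would meet SDS with no cross-links to hold them together. They would dissociate, and the contacts she wants to map would vanish before the DSBU arrived. She should stay with digitonin and the blue-native gel, exactly as proposed.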